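Dropout reactions are meant to show whether a carrier protein hands ubiquitin to a ligase: you omit the carrier and watch the product vanish. With one truncated ligase, however, even a carrier unable to hold ubiquitin supports product formation. Omission removes its physical presence along with its chemistry.

Calcium withdrawal is meant to show whether calcium regulates a transporter. In negatively charged vesicles at low salt, it can halt even a transporter with no calcium sensor, probably by destabilising the membrane. Both tests take away several things and award the result to one.

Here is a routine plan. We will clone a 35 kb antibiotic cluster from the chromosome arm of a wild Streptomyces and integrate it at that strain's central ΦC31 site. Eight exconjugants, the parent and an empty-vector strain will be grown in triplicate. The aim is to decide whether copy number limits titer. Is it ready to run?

Ask what the controls are missing. They lack a second cluster, but they also lack any cluster in the core, and differences that travel together cannot be told apart. Position is our counterpart of the carrier's presence or calcium's charge. All eight exconjugants could agree and still exaggerate the importance of copy number.

So the plan needs another strain. One relocated cluster can deliver the entire gain seen with two copies. In other hands relocation delivers none, which is why you must test your own background. Remove the native cluster, confirm that production ceases, and insert the same construct. Verify that there is just one copy, since these vectors can enter secondary sites. Grow several clones with the rest, and conclude that dosage explains the gain if they stay at empty-vector titer while the two-copy clones rise.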